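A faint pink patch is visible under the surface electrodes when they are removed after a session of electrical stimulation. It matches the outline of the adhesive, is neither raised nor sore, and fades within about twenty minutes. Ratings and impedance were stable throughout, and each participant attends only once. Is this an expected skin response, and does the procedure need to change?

Yes, this is an expected response, and the procedure doesn't need to change. Flat, painless pinkness that follows the adhesive outline and fades within twenty minutes is typical of a brief increase in skin blood flow after the skin has been covered and the adhesive peeled off. The stimulation may contribute a little. Stable ratings and impedance are also reassuring, and with one visit each, cumulative irritation isn't a concern.

Carry on with your current electrodes and settings. Peeling them back slowly, low and parallel to the skin, while supporting the skin with a finger will keep the marks to a minimum. It helps to tell participants beforehand that they may have a pink patch for a short while, and to include that in the information sheet if it isn't there already. A brief entry in the session notes is enough, and they needn't wait for it to fade before leaving.

You would only need to revisit this if someone had redness lasting into the next day, itching or swelling, which would suggest trying a different adhesive, or a blister or sore spot under the conductive area, which would mean checking the electrode contact and stimulator before testing anyone else.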